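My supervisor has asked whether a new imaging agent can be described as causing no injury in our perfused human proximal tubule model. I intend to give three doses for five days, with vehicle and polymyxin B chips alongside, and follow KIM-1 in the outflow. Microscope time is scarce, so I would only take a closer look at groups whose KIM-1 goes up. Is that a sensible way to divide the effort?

The groups with flat KIM-1 need the microscope most, because your claim will rest on them. Some compounds kill these cells with no clear marker increase, even when polymyxin B works as expected. Book time for every dose and both controls.

After the final collection, run 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342, in PBS with calcium and magnesium, through those same tubules. Use 5 μL/min for 20 minutes, and allow another 10 minutes at 37 °C. Score at least three random areas in each, taking 100 × (nuclei − dead cells) / nuclei as that chip's percent viability. Set total nuclei against vehicle as well, since a thinned tubule can consist entirely of living cells.

Send inlet and outflow samples for LC–MS/MS of the agent and its metabolites, with a cell-free chip to gauge device losses. Give your supervisor a finding of no detectable injury only once exposure is demonstrated and neither the marker nor the counts indicate damage.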